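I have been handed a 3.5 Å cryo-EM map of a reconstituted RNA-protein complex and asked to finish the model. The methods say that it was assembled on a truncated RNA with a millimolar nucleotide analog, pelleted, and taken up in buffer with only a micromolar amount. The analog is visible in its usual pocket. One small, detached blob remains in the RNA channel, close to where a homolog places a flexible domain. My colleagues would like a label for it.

The truncated RNA left that channel vacant while the analog was millimolar. Its stacking surfaces and basic residues could hold a free nucleotide, even after pelleting and dilution, so the final buffer excludes nothing. I will compare the blob with a nucleotide elsewhere in the map. If the sizes match, I will fit the analog before the homolog's domain, refining against one half-map and checking against the other. A good fit gets labeled a probable reconstitution artifact. Evidence for such retention is thin, and assembly without the analog would test it directly.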